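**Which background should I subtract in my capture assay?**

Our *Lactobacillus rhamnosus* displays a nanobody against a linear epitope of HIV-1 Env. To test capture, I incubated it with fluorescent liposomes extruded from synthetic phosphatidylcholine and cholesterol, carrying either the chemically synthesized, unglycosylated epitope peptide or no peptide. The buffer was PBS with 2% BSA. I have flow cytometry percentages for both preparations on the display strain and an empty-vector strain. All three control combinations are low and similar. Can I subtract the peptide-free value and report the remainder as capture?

**Best answer**

The usual approach is to subtract the signal from particles lacking the target, and its flaw is that those particles can have a stickiness of their own. This matters when they bud from mammalian cells. Env-deleted particles still carry producer-cell glycoproteins, which probably bind bacterial lectins, and they can stick to lactobacilli more than Env-bearing particles do. Subtraction then understates capture. Because BSA does not compete for sugar-binding sites, such assays benefit from 50 mM methyl-α-D-mannopyranoside during binding.

Your liposomes, however, are made from defined lipids and an unglycosylated peptide. There was no producer cell, so there are no glycoproteins for a lectin to hold. You have no reason to add the sugar, and your subtraction is appropriate.

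1. Confirm that both preparations were used at the same lipid concentration and have comparable fluorescence, so that dose or brightness cannot explain a difference.
2. Check that all four tubes had the same cell number, volume, incubation and washes.
3. Set the positive gate using bacteria without liposomes, and apply it throughout.
4. Within each experiment, take the percentage of display cells labeled by peptide liposomes and subtract the percentage labeled by peptide-free liposomes. This is your peptide-dependent capture.
5. Also calculate display minus empty vector using peptide liposomes. This shows that capture depends on the nanobody. Since your controls agree, the two differences should be close.
6. Stain the display tag in a separate aliquot. Even under selection, only part of a culture may display the binder, which limits how many cells can capture specifically.
7. Report all four percentages alongside the difference, with the variation between independent cultures.

Revisit the buffer if you later move to particles made in cells. For these liposomes, go ahead with the data you have.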